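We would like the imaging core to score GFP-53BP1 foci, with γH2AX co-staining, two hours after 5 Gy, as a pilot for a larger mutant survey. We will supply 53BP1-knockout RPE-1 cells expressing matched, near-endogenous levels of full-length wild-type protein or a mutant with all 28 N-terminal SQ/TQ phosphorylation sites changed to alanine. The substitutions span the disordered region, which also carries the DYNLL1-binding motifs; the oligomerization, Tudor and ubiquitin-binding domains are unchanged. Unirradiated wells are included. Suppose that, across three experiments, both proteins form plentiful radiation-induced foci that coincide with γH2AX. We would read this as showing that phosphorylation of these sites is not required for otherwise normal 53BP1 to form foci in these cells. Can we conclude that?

Your claim is that something is not required, and it would rest on a positive result, so the question is whether the mutant could reach damage sites by a route that makes those foci misleading.

The most obvious route is to oligomerize with endogenous 53BP1 and be carried along, but the knockout background removes that partner. Overexpression could compensate for weak recruitment or produce aggregates, but your proteins are matched at near-endogenous levels. Foci that are induced by radiation and coincide with γH2AX are also not plausibly spontaneous condensates or pre-existing 53BP1 bodies, which the unirradiated wells would reveal.

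The DYNLL1 motifs deserve more thought. They typically contain a TQ, so alanine substitutions could weaken DYNLL1 binding for reasons unrelated to phosphorylation. Because DYNLL1 helps 53BP1 oligomerize, that would complicate the interpretation if the mutant failed to form foci. In the outcome you describe, however, any such damage has been tolerated. Conversely, if DYNLL1 binding survives and helps recruit the mutant, it is doing something it also does for the wild-type protein. A dependence on these sites might emerge if the oligomerization domain were also disabled, but you have left it intact and limited your claim to otherwise normal 53BP1.

Could phosphorylation remain? It could at other residues, but alanines cannot be phosphorylated, and your statement concerns only these 28 sites. The result would also make mechanistic sense, since recruitment relies mainly on oligomerization and on recognition of H4K20me2 and ubiquitinated H2A, whereas the N-terminal phosphosites mainly recruit effectors such as RIF1 and PTIP.

Finally, a single dose and time point could miss slower recruitment, and plentiful foci could still be defective in repair. Those possibilities would matter if you claimed normal kinetics or function, but they cannot undo the observation that foci form.

So yes, that result would show that phosphorylation of these sites is not required for otherwise normal 53BP1 to form radiation-induced foci in these cells under your conditions. Send the pilot to the core as planned.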